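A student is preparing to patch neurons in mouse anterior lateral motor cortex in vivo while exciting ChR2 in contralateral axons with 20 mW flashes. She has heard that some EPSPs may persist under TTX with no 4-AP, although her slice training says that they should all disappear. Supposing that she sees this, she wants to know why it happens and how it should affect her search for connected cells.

**1. What should she expect, and are the persisting signals synaptic?**

With 1 mM TTX on the cortex, some neurons keep their EPSP and others, whose responses begin later, lose it. The persisting signals are glutamatergic synaptic potentials, which topical 20 mM NBQX plus 30 mM AP5 eliminates. The lost ones probably travel through local spiking cells, though some might be weak direct inputs.

**2. Why would release continue without 4-AP?**

The mechanism is unsettled. That 4-AP is dispensable is also less firmly established than survival in TTX itself, so she cannot conclude that TTX alone spares every direct input. Her slice experiments still need both drugs.

**3. How should she classify her cells?**

She should measure baseline latency to 10% of peak, apply TTX, verify that spiking has stopped, and label survivors connected. In several cells that lose their EPSP, she adds 100 µM 4-AP. Any recovery means calibrating with both drugs, while none lets her omit it. After confirming that 5 ms divides her groups, she should keep the light constant and infer connections from earlier onsets without drugs.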